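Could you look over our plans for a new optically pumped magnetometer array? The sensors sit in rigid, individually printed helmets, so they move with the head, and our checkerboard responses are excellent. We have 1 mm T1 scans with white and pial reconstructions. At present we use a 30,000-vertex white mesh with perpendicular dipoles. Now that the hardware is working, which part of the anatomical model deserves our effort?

Put it into orienting dipoles across the cortical thickness. White-to-pial link vectors differ from your present directions by roughly 25°. Recovering dense white normals or smoothing them over patches offers only about 10°, short of the approximately 15° that MEG can distinguish, so I would expect no return from that.

1. Decimate by removing vertices, preserving the same indices and triangulation on both surfaces.
2. At every white point w, use its pial counterpart p to set the direction (p − w)/‖p − w‖. Regenerate the lead fields.
3. With signs consistent, measure the angle between old and new directions a and b as atan2(‖a × b‖, a · b).
4. Compare the mean angle with your array's own limit. The anatomy carries over, but the 15° figure rests on little evidence and may differ for on-scalp sensors. Simulate patches at your signal-to-noise ratio, invert with orientations rotated in 7° steps, and find where free energy drops 3 below the true model.
5. Fit your checkerboard data with both orientation sets, treating a free energy difference beyond 3 in either direction as meaningful.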